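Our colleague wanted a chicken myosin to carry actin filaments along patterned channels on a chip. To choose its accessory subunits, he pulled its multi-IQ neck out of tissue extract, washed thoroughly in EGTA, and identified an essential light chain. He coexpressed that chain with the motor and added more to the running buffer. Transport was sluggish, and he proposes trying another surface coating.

Before recoating, he should look for missing calmodulin. Thorough washing selects the most persistent chain and can erase calmodulin, even where the motor needs it at most sites in EGTA. His extra essential chain may also be competing for those sites.

I recommend paired pulldowns with 1 mM calcium or 1 mM EGTA and, either way, gliding titrations of both chains, singly and mixed, reaching about 10 µM calmodulin. These will test the diagnosis. If calmodulin helps and essential chain opposes it, he should keep coexpressing the latter and run the chip with saturating calmodulin and no calcium.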